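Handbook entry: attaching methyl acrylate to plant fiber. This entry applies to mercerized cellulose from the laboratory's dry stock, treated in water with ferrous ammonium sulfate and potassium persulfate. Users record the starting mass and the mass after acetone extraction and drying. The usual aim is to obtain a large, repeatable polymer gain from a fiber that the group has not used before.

1. Stir 0.5 g in 100 mL of water for 24 hours at room temperature first. Immediate reaction can yield almost nothing, probably because drying closes pores.
2. Graft in that water with equimolar iron and persulfate, under a condenser in the hood. Nitrogen is unlikely to help, and reducing iron can lower yield.
3. Compare replicate soaked and unsoaked portions, lengthening the soak until gains plateau, because the necessary duration is poorly established.
4. If grafting disappoints, check swelling, temperature, persulfate and time before air, because each can cost most of the yield.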